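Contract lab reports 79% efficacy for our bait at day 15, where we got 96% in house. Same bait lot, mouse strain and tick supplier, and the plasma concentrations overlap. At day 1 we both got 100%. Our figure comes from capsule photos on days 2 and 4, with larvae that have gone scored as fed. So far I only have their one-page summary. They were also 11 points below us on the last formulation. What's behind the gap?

My best bet is that your photo scoring overstates efficacy, and they count replete larvae recovered. Overlapping plasma levels argue against exposure, and two gaps in the same direction suggest method. Day 1 would hide this because there are no survivors to miss.

These are the causes I'd check, likeliest first.

1. Subtracting photo counts misses survivors. Many larvae feed out of view, and on treated mice the dead stay attached while late or newly visible larvae cancel out departures. Counts can hold steady while larvae feed and drop, which could explain a gap this size. House mice singly over water, collect twice daily through day 4 (day 7 if live larvae remain), and calculate efficacy as 100 × (C − T) / C, using mean replete larvae per control and treated mouse. Use microscopy only to check whether attached larvae are alive.

2. The calculations differ. Mortality versus prevention of repletion, larvae applied versus attached, and arithmetic versus geometric means can all shift the result. Geometric means often flatter efficacy when one or two mice carry most survivors. Run both datasets through one formula.

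3. Escapes distort your counts. Scoring them as fed lowers efficacy if they come from treated mice and raises it if they come from controls, but control feeding would need to be overstated about fivefold to explain the whole gap. Record missing larvae separately for each group.

4. Their ticks feed more vigorously. Larval age, storage humidity and capsule technique matter more at marginal drug levels. Compare control attachment and repletion, and match conditions if these differ.

The quickest test needs no animals. Ask for their protocol, formula, any photos, and daily counts per mouse, including controls. If they have day 2 and day 4 attachment counts, rescore them by your rule. If 79% rises to the mid 90s, you have your explanation, and it should hold for the previous formulation too. Check the spread as well, since one poorly protected mouse in six could produce this gap.

If that doesn't settle it, split one tick batch between the labs and score the same mice blind by both photos and physical recovery, holding fed larvae through the molt. Meanwhile, don't report 96% as efficacy, because your photos measure net detachment rather than completed feeding.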